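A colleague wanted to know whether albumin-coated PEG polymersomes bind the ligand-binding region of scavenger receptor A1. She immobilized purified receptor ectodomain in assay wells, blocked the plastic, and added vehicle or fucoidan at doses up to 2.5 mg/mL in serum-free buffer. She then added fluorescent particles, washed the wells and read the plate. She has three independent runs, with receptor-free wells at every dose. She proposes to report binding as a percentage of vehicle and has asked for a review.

Data like these arise when particles stick to an immobilized receptor and survive washing. A competitor that occupies the binding region leaves fewer sites available, so less fluorescence remains. Particles that stick to the blocked plastic add a background, which the receptor-free wells measure.

Fucoidan needs more care when the readout is uptake by living macrophages. At saturation, it can increase uptake of bare polymersomes by serum-free RAW 264.7 cells, and that increase can obscure inhibition of coated particles. Such experiments need the bare-particle response as their reference. Her wells, however, contain purified protein and no cells. There is no cellular uptake to enhance, so her ordinary competition analysis is appropriate.

She should proceed as follows.

1. Confirm that the readings lie within the reader's linear range and that vehicle wells with receptor are clearly brighter than those without it.
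2. Average the technical replicates for each condition within a run.
3. Subtract the receptor-free signal from the receptor-containing signal at the same fucoidan dose. This gives receptor-dependent binding.
4. Calculate percent binding = 100 × corrected signal with fucoidan / corrected signal with vehicle, separately for each run. Percent inhibition is 100 minus this value.
5. Plot percent binding against log concentration. If both plateaus are covered, fit a four-parameter logistic curve and obtain the half-maximal inhibitory concentration.
6. Report the mean and spread across runs, treating each run as one independent observation.

A dose-dependent decline can be read in the usual way, as consistent with particles and fucoidan competing for the receptor. A flat curve through saturation would mean that there is no detectable fucoidan-sensitive binding under these conditions. Her conclusion should be worded in terms of binding, since the plate does not measure internalization. The analysis can go ahead as she proposed.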